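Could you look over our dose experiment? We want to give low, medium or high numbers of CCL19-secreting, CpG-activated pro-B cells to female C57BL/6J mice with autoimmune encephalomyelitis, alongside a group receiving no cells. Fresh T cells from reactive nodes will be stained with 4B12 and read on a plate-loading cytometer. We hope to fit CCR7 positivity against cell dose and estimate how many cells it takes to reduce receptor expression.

Fitting those readings directly would mistake receptor occupancy for reduced expression. The added CCL19 masks CCR7 on T cells in these nodes, and a brief acid rinse largely abolishes their staining deficit. Laboratories differ in what they find, so build a check into your plate.

Give each mouse two wells. Treat the cells for one with 0.2 M acetic acid plus NaCl, and handle those for the other identically at neutral pH. Consult an established stripping protocol for the salt, which is quoted as 0.5 mM here but is normally 0.5 M. Try 15–60 seconds on ice as an unoptimized starting point, then restore neutral buffer. Keep exposure equal across doses, and reduce it if the no-cell group loses signal.

Block Fc receptors at room temperature for 10 minutes, then stain CD4, CD8 and CCR7 with isotype controls.

Plot percent positive against dose for both treatments. Expect acid, but not the neutral rinse, to lift dim groups toward the no-cell group, and report that recovered portion as masking at each dose.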